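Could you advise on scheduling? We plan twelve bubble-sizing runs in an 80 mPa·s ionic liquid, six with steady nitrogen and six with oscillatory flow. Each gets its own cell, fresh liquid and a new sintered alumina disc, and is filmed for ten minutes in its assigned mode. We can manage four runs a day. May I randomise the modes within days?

Shuffling puts some controls after treatments, which matters if they inherit equipment that the treatment has altered. In viscous, wetting liquids, a disc that has seen oscillation goes on making smaller bubbles under steady flow, probably because liquid has entered its pores. Later controls then make the oscillator look less effective.

That requires one disc to serve both modes, however. Each of your steady runs has a new disc, cell and fill, so it inherits nothing.

Go ahead and randomise, with two runs of each mode per day. Match the mean outlet flow, calculate one mean diameter per run, and compare the modes with day as a blocking factor.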